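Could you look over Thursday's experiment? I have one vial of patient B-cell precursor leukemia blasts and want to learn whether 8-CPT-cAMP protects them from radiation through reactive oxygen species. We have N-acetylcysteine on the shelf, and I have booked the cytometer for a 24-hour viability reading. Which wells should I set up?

Most people would add N-acetylcysteine after testing it alone, but combined with 8-CPT-cAMP it drives such blasts into apoptosis without radiation. That death, apparently unconnected to scavenging, masquerades as lost protection.

Spend your vial on ascorbate, at 100 μM for an hour before the agonist. Plate vehicle, agonist, ascorbate and both, with irradiated and unirradiated copies. If the unirradiated mixture kills clearly more than either ingredient, you need another scavenger, and subtraction will not help. Otherwise, confirm that oxidant levels fell and compare protection, dividing each irradiated viability by its unirradiated counterpart.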